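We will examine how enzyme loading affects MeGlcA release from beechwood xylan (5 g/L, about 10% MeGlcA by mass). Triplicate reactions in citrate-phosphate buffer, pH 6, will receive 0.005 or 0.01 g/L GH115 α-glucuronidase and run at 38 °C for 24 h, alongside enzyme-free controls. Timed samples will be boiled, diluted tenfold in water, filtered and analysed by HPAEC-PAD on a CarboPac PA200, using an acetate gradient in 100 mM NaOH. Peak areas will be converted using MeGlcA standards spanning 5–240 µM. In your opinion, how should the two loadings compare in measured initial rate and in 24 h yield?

Your xylan holds about 0.5 g/L MeGlcA, or roughly 2.4 mM. Whatever the enzyme cannot reach stays on the polymer, while the released acid is small and soluble. It should survive brief boiling at pH 6 and pass through the filter, leaving denatured protein and insoluble xylan behind. GH115 does not cut the backbone, so it should generate no xylo-oligosaccharides to crowd the peak, and your controls will show any free sugar already present.

After tenfold dilution, even complete release gives about 240 µM, matching your top standard. PAD response can flatten at high concentration, which would compress the difference between loadings. However, your standards would reveal that curvature and let you fit it. Initial rates will come from roughly the first tenth of conversion, about 24 µM or less as injected, where substantial nonlinearity is unlikely. Just make sure your early samples exceed the 5 µM standard.

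Further along the reaction, the accessible substituents become depleted, and the stripped xylan may aggregate and hide some of the remainder. That could substantially narrow the gap at 24 h, but should hardly affect the early slopes.

I would expect 0.01 g/L enzyme to give about twice the measured initial rate of 0.005 g/L. The 24 h yields should be closer, with the higher loading equal or somewhat ahead, and both below the roughly 0.5 g/L ceiling. If both time courses have levelled off, expect nearly the same yield, set by accessible MeGlcA. A ratio still near two would suggest that conversion remained low or that the enzyme lost activity early.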